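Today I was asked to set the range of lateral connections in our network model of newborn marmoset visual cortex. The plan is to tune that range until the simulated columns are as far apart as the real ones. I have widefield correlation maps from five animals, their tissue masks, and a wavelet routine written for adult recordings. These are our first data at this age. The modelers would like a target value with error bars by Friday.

Most people would run the routine and send over its mean and standard error. But it will pick a wavelength even for a featureless map, apparently by responding to the mask's border. Similar masks would give tight error bars, and we would end up tuning connectivity to our imaging windows.

So my first job is to build five featureless maps, each holding one constant correlation within an animal's mask, and process them exactly like the recordings. I must check for mean subtraction, which would require a smooth decay with matched noise as the stand-in. That gives me two wavelengths per marmoset. I will run a paired test and send both values with a confidence interval for the gap.

I also want to see recurring patches under broad filtering, and a correlation curve that sinks and rises again. The evidence for this border effect is limited and its size may depend on the pipeline, so I cannot borrow someone else's baseline.

The modelers get a target only if both checks pass. Otherwise, I will tell them that these data leave the spacing undetermined, without implying that newborns lack columns.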